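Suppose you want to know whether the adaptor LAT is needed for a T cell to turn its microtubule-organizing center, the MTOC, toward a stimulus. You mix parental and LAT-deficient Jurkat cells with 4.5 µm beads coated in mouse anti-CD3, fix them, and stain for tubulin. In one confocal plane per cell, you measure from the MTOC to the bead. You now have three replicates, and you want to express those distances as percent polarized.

Before you calculate anything, tell me where the bead is. Jurkat cells can engulf these beads efficiently, and a swallowed bead can sit beside the MTOC with no surface synapse. By rough geometry, a random point in the cell falls within 2 µm of an outside bead about 3–5% of the time. Move the bead just inside, and that becomes 20–40%. Replicates repeat the bias, and a single plane can hide it.

So give Jurkat cells something flat. Coat glass with anti-mouse IgG, bind mouse anti-CD3 to the cells on ice, and let them settle for 15 minutes at 37°C. Fix, stain with phalloidin and rabbit anti-tubulin, and collect z-stacks of at least 70 unselected cells per condition. Count an MTOC as polarized when both side views show it centered and at the glass.

How often does uptake happen? The evidence is only qualitative, so count it yourself in stacks with a membrane marker. Do that for primary T cells too. Keep beads only if uptake is rare, and score only confirmed external ones.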